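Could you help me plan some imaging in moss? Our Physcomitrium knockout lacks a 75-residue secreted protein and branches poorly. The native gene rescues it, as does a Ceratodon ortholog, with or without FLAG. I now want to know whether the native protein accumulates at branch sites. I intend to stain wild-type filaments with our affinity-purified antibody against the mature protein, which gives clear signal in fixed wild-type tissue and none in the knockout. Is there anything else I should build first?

No, you can start staining. Extra constructs would matter if you were copying the FLAG design onto the native protein, since a tag that one small ortholog tolerates can abolish the other's activity without disturbing its location. You will be detecting the unmodified, endogenous protein with an antibody already checked against the knockout, so that risk does not arise.

Grow wild type and knockout side by side, and fix them at the same age under the conditions that already work. Include a sample without primary antibody, and choose a fluorophore well separated from chlorophyll fluorescence. Counterstain the walls and collect confocal stacks with identical, unsaturated settings.

Select branch sites in the wall channel before looking at the antibody signal. Measure intensity there and along neighboring stretches of wall, subtract the background seen in the knockout, and repeat with independent cultures. Young walls may admit antibody more readily than old ones, so confirm any enrichment on sections.

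You can then report the pattern directly as that of the native protein. The Ceratodon fusion is not needed for this experiment.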